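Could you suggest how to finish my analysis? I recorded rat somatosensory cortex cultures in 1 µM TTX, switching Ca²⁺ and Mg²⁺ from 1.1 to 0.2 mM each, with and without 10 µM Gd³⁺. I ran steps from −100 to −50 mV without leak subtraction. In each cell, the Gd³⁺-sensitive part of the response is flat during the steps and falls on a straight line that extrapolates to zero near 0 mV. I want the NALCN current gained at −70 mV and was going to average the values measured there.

Go ahead and average your −70 mV values. That reading becomes misleading when low divalents also recruit a Gd³⁺-sensitive outward current, which cancels part of NALCN near rest and forces a rough extrapolation from −100 mV. Such a current would bend the current-voltage relation and drag its reversal well below 0 mV, or rise and fall during the steps to −60 and −50 mV. Your relation is straight, points to NALCN's expected reversal, and comes from flat traces, so there is nothing to correct.

For each neuron, average the closing 5 ms of the −70 mV sweep in all four conditions. Take low minus normal, then subtract the corresponding difference in Gd³⁺. Plot the individual cells and give the mean with a confidence interval, accounting for cells that came from the same culture. Include the current-voltage plot so that readers can see why the direct measurement is adequate.

Your TTX already takes care of sodium channel window current. Because Gd³⁺ has other targets, describe the result as a Gd³⁺-sensitive gain consistent with NALCN. A firm assignment would take a knockdown or knockout.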